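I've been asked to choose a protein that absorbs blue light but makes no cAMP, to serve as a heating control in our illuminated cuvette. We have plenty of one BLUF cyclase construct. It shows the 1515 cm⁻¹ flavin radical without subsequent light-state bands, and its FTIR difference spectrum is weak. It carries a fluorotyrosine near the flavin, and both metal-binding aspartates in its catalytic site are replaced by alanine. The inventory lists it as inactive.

I would question that label if it rested on the spectra and the catalytic site were intact. Steady light can build up a state that single flashes barely produce, and difference FTIR overlooks protein that is active in the dark.

This construct, however, lacks the aspartates that hold the metals required for cyclization. However much of its sensor reaches the lit conformation, there is no working active site to turn on. I can accept the label without a kinetic workup. I'll match its blue absorbance to the test sample and use it as planned.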